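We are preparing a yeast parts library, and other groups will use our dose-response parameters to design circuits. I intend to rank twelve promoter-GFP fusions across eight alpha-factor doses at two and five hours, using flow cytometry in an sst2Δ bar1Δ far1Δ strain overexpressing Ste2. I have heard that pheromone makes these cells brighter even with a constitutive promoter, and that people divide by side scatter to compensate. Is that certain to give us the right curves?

No, although it is the right thing to attempt first. The brightening itself is real, reaching about fourfold for constitutive GFP at five hours. It increases with dose and needs Ste12, so neither a smooth curve nor its loss in a ste12Δ strain establishes specific induction. It most likely comes from changes in cell size and shape, of which side scatter is only a crude measure. A constitutive reporter will tell you whether the division is doing its job.

1. Put the same GFP under the PGK1 or TDH3 promoter in the same host, and include a strain with no reporter.
2. Run these beside your fusions in triplicate, with no pheromone and with your top dose, at both times. Save fluorescence and SSC-A for single cells.
3. Subtract the autofluorescence of reporter-free cells given the same treatment. If the constitutive signal holds steady, fit the uncorrected data.
4. If it increases, carry that control through all eight doses at both times. The boost varies, so a single correction factor would distort your curves.
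5. Calculate N = fluorescence/SSC-A cell by cell, then N(treated)/N(untreated) for each condition. Look for control values close to one throughout.
6. If the control still departs from one, try dividing each promoter's raw fold change by the control's raw fold change at that dose and time.
7. Measure reporter mRNA for weakly induced or apparently repressed parts, since either adjustment takes it on trust that they get about the same boost as the control.

A part that rises several hundredfold is induced regardless of correction. The weak parts are the ones you risk mislabeling. Publish raw curves for users who need protein per cell, and rank promoter responsiveness only after checking the control across the whole dose range.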